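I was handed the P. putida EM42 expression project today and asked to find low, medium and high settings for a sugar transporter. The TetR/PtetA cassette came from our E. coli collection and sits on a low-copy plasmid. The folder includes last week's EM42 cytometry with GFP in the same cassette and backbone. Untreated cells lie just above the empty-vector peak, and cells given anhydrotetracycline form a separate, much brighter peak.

The untreated cells are dim in EM42 itself, which is what I needed to see. A Tet cassette brought over from E. coli can be almost fully on in this host, giving bright, overlapping peaks. Reports vary between labs, so each construct needs checking, but ours has already passed.

I will titrate normally, using zero inducer and twofold steps up to 0.5 µM. After two hours, I will subtract empty-vector medians and pick doses near 20%, 50% and 90% of the response range, then confirm those settings with the transporter.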